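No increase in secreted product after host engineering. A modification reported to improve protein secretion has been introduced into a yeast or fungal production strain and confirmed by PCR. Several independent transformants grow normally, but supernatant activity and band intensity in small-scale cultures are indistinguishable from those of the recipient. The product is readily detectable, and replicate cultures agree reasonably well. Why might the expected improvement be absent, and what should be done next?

Most likely, the modification relieves a step that does not limit your product. Such gains often depend on the protein and its expression level.

1. Secretion may not be saturated. Compare product in cell extracts and supernatant. Little retained product suggests trying a stronger promoter or more copies, while accumulation favours testing other signal peptides or folding helpers.
2. The modification may be inactive, since PCR confirms only the DNA. Check expression, or its loss, by RT-qPCR.
3. Conditions may hide the gain. Run a time course in buffered production medium, assaying diluted samples per unit biomass. Incubate product in spent medium to check for proteolysis.

Start with the extract comparison and RT-qPCR. If the modification is active but still has no effect under production conditions, accept the negative result and change targets.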